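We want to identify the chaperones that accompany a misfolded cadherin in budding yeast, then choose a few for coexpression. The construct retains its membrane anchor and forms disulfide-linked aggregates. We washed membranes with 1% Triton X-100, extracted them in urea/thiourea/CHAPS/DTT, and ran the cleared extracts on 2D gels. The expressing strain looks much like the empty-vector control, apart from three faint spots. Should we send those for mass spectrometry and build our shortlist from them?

Ordinarily you would cut out the spots that differ, but that assumes the aggregates reached the gel. Triton can enlarge membrane-anchored aggregates until your extraction buffer no longer dissolves them. The cadherin, and possibly its partners, may have been removed when you cleared the extract.

Hold off on the shortlist and prepare fresh membranes without detergent. Preclear at 800 × g for 5 minutes, then pellet at 16,000 × g for 45 minutes at 4°C. Skip washing, including with high salt, which can strip large chaperones. For each gram of cells, resuspend directly in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. After an hour of mixing at room temperature, repeat the long spin at 20°C.

This effect is known from few proteins, so take one aliquot through your old washes too. Boil the residues in 4% SDS with DTT and blot matching proportions of residue and extract. Pick spots only once the cadherin is mostly extracted and detectable on a 2D blot. Very basic partners may still require non-equilibrium pH gradient electrophoresis.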